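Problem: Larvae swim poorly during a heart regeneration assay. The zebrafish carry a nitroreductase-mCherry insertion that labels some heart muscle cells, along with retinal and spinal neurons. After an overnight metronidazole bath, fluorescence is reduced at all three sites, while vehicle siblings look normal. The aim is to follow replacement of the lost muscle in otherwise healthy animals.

Likely cause: The bath reaches every expressing population, so neurons die along with the muscle.

Remedy: Pilot caudal vein injection before replacing the line. The vein carries the bolus to the heart before it spreads through the body. A calculated whole-body dilution of about a hundredfold therefore does not rule out cardiac killing. Nor does the drug's ability to enter nervous tissue mean that a lethal amount will arrive there.

Inject several metronidazole doses, with matched vehicle controls, between 3 and 5 days postfertilization, trying both single and daily injections. Image on day 6, subtract background, and compute 1 − treated mean / vehicle mean separately for heart and retina. Keep the lowest exposure that depletes the heart, and reduce it if both signals drop. Confirm missing cells with a nuclear reporter before timing their replacement.

Limits: Support comes from one glial driver in young larvae, so selectivity in this muscle line needs testing. Because swimming was affected, inspect the spinal cord and brain directly. An intact retina cannot establish their survival.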